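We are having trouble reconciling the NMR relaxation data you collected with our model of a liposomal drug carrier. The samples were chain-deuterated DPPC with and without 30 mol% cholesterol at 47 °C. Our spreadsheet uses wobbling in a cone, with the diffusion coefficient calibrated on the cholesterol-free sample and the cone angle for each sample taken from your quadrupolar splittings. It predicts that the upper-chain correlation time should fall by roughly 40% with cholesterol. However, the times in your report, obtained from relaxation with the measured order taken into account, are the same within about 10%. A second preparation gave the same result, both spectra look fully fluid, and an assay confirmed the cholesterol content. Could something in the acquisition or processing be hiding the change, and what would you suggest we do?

The likeliest explanation is the spreadsheet's assumption that the diffusion coefficient is unchanged by cholesterol. At fixed diffusion coefficient, a narrower cone is explored sooner, so the model automatically predicts a shorter correlation time. In fluid DPPC, cholesterol can strongly order the upper chain while also slowing the wobbling, leaving the time nearly unchanged. A coefficient about 40% lower would reconcile your numbers. This cancellation may not hold everywhere and depends on which axis is followed, so check it for the C-D bonds that your NMR data describe.

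An acquisition problem is less likely, given the repeat preparation and composition check. The processing point worth checking is whether both calculations define the time identically. The cone time usually describes the normalised decaying part of the correlation function, so the factor of one minus S squared must be applied exactly once. Both should also use the same carbons, the same axis (C-D bond or chain segment) and the same conversion from splitting to order.

I would first fit a separate diffusion coefficient for each sample, using its measured order and correlation time. That will match by construction, so treat it as an effective value until tested. Relaxation at a second field is the best test, because field dependence would reveal slower motions that a single correlation time misses. A short series, say 47, 55 and 63 °C, would show whether the cancellation persists.

If the rates depend appreciably on field, use a model separating fast internal motion from slower whole-lipid motion. Meanwhile, use the measured order and times as separate inputs to your carrier model.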